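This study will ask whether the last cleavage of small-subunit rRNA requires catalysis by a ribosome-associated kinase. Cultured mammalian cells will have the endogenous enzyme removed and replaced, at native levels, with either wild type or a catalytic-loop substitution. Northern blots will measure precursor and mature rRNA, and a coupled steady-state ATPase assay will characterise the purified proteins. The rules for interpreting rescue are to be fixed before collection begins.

A coupled assay produces its signal when ADP leaves the enzyme. A mutant that cleaves once and keeps the products can therefore read as blank while still supplying the one reaction a particle might need.

We will accordingly classify the mutant before interpreting the blots. Wild type, mutant and a binding-deficient control will each be incubated in excess over alpha-labelled ATP, with and without particles. Timed aliquots will be denatured to recover all nucleotide, and ADP/(ADP + ATP) will be plotted beside free phosphate.

If only wild type exceeds the control and the mutant rescues, we will call catalysis dispensable. If wild type fails to exceed it, we will repair the assay.

If the mutant also exceeds it, our first follow-up will expose stalled particles of both genotypes to buffer, ATP or non-hydrolysable AMP-PNP, scoring mature/(mature + precursor) rRNA. Stimulation by AMP-PNP will count against a hydrolysis requirement for cleavage, with factor release measured separately. Until that comparison is complete, we will report only that a rescuing mutant supports cleavage.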